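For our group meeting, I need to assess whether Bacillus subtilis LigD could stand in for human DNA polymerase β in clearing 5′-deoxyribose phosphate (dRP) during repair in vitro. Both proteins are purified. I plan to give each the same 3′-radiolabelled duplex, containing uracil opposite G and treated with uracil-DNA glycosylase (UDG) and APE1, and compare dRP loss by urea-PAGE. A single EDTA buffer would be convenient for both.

That buffer would decide the comparison for me. Neither lyase needs metal or nucleotide for its chemistry, and polymerase β can act on an unfilled gap. LigD, however, releases nothing detectable from this gap unless it can fill it, so I would wrongly conclude that it cannot do the job.

I'll drop the EDTA for LigD and use 57 nM enzyme, 0.53 nM DNA, 0.64 mM MnCl₂ and 10 µM dCTP, allowing 30 minutes at 30°C. Metal without nucleotide isn't enough. Polymerase β can keep its usual buffer. Every sample then gets 100 mM fresh NaBH₄ on ice.

LigD also ligates, so scoring only the short dRP-free band would undercount it. I'll add the full-length signal above that in a matched no-enzyme lane, expecting something like half to two-thirds release overall.

The filling requirement is known for one sequence with UDG and APE1 present, so I won't present it as a rule for every gap. I'll judge LigD as a replacement with Mn²⁺ and dCTP supplied, and put each enzyme's conditions on the slide.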